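DNA from a sheep's nasal swab can test negative for a mycoplasma by PCR, yet positive when diluted tenfold. Something in the extract, possibly abundant background DNA, hinders amplification, and thinning it out can more than repay the target lost.

Blood plasma digested with a protease is cleaved less than it should be, because small solutes, possibly salts, come with the protein. Diluting plasma and enzyme together doesn't cure this, but dialysis does. In both cases, a dose of sample is also a dose of inhibitor.

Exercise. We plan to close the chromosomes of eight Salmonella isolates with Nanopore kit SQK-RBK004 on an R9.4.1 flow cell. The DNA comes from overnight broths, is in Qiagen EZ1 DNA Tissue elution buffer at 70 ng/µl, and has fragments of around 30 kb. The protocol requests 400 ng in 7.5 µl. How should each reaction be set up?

Solution. Dosing by mass leaves the accompanying liquid uncontrolled, and that liquid can hold back an enzyme. Here the enzyme is the barcoding transposase, and 400 ng would bring it 5.7 µl of eluate, risking fewer reads from more DNA. Unlike the protease, it is added in a fixed amount, so using less extract should help, as with the swabs.

EZ1 buffer reportedly inhibits this preparation above 2 µl, possibly through its sodium azide. Mix 2 µl of each extract with 5.5 µl of nuclease-free water, and accept the resulting 140 ng. About 125 ng can close a bacterial chromosome, so proceed without cleanup, and aim for at least 50× coverage per barcode.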